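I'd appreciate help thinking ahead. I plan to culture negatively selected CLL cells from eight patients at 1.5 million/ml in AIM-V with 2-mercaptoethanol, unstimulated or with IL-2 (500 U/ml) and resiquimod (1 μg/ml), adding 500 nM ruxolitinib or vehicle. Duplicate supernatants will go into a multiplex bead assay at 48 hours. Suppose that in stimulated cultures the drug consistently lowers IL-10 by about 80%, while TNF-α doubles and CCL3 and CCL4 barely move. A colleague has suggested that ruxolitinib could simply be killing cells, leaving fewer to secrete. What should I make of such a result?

If cell loss were the explanation, about four-fifths of the secreting capacity would have to disappear, and the other products should fall along with IL-10. Instead, CCL3 and CCL4 hold steady and TNF-α doubles in the same supernatants. Leakage from dying cells is a poor explanation for that rise, because TNF-α is mostly made on demand. Some modest loss of viability could occur, but it would not produce this pattern.

The pharmacology fits well. At 500 nM, ruxolitinib inhibits JAK1/2 and so blunts IL-2 and autocrine STAT3 signalling, which support IL-10 production. Resiquimod signals through TLR7, MyD88 and NF-κB without needing JAKs, so the drive for TNF-α and the chemokines remains. IL-10 normally restrains TNF-α, and reducing both its production and its signalling would plausibly release that brake.

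I would read the result as a selective change in cytokine output: ruxolitinib suppresses IL-10 and increases TNF-α in stimulated CLL cultures, while sparing CCL3 and CCL4. General cell killing does not account for it.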